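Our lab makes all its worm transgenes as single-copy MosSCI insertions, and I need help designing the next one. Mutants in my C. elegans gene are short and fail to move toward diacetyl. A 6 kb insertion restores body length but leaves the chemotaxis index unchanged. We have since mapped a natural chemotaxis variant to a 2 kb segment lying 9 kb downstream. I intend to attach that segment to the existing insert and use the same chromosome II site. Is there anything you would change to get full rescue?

Yes, I would find out how much DNA the gene needs before committing to an insertion. Your design assumes that the mapped segment is the only missing piece. However, a cross exposes only sequences that vary between its parents, and indispensable invariant elements may lie far upstream or downstream. Single-copy insertion controls dosage but cannot supply those elements.

1. Make sure independent alleles share the chemotaxis defect and fail to complement. Otherwise, another negative result will be hard to read.
2. Use arrays for the first test, because the region you need to survey greatly exceeds a routine MosSCI insert. Choose overlapping fosmids, which can recombine after injection, giving around 25–40 kb of native sequence on both sides. Do not economize upstream. If another gene houses your 2 kb segment, cover it completely.
3. Mix the clones at about 10 ng/µL apiece with a fluorescent marker. Make parallel arrays from each single fosmid, the 6 kb construct and the marker alone. The compact array helps separate copy number from span, while the marker control reveals behavioral side effects.
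4. Measure chemotaxis in at least three independent lines per mixture, on at least three occasions each. Treat body length as a separate outcome.
5. If the combined clones alone succeed, repeat with your gene disrupted to exclude the other genes they carry. Then remove DNA progressively from each end.
6. Return to MosSCI if the trimmed region fits, and retest chemotaxis at single copy. If it remains too large, integrate the rescuing array.
7. If no array works, broaden the coverage or include complex genomic carrier DNA before doubting the gene.

The flank sizes have support from only one locus, and the extra sequence might merely prevent silencing, so let your deletions set the final boundaries. Until chemotaxis is rescued, do not use expression from the 6 kb insertion to identify the responsible neurons.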